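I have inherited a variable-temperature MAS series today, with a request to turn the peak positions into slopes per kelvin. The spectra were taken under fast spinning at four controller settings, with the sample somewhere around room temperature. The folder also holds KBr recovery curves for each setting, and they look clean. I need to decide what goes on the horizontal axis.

Slopes fitted straight against those recovery temperatures could be a third too shallow. Bromine T1 can inflate a span by half despite matching the settings, and can differ from the bromine shift reading by around 10 K. That varies between labs, so I must test it here.

I'll measure both under the original conditions, converting drift-corrected shifts at −0.025 ppm/K from a known slow-spinning temperature. Sealed neat methanol will arbitrate: its peak separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ² over 180–330 K. I'll adopt that scale if another span agrees within 1–2 K, or else report slopes on each.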